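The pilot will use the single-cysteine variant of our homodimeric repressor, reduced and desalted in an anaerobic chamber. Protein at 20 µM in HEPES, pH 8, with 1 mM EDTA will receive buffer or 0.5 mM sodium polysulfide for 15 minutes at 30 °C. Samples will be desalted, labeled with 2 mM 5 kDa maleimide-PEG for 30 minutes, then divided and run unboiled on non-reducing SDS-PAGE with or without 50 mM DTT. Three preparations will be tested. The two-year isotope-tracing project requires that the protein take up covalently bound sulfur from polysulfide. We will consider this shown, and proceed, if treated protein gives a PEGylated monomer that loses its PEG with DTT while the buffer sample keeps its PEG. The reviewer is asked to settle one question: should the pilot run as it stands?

I need to know whether anything other than added sulfur could give a PEGylated monomer that loses its PEG with DTT. An ordinary cysteine forms a thioether with maleimide, which DTT does not cleave. A persulfide or longer sulfur chain attaches PEG through a sulfur-sulfur bond, which it does cleave. The inference thus depends on the ordinary adduct surviving this particular handling. Maleimide adducts can reverse, but the samples are unboiled, and the buffer sample with DTT measures exactly that.

Could simple oxidation imitate uptake? Polysulfide might join the subunits through a disulfide, but that would run as an unPEGylated dimer. With one cysteine per chain, there can be no intramolecular disulfide, and no second thiol is available to carry PEG on a linked partner. The requirement for a PEGylated monomer excludes this route.

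I also wonder about polysulfide carryover, which could consume the label or generate a PEG thiol able to form a mixed disulfide with the protein. However, desalting should leave only a small fraction of the original 0.5 mM against 2 mM maleimide, and that excess would rapidly cap any such thiol. Poor cysteine accessibility would be evident as weak labeling of the buffer sample, while anaerobic reduction and EDTA limit prior oxidation.

Sulfur could instead be trapped in a bridge between subunits and escape labeling. That would appear as a dimer and make a negative result inconclusive, but it could not wrongly trigger the project. Nor does the gel need to count sulfur atoms, since the requirement is only covalent uptake.

None of these alternatives credibly produces the specified positive pattern, and three preparations will test its reproducibility. I am confident that the pilot should run as it stands.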